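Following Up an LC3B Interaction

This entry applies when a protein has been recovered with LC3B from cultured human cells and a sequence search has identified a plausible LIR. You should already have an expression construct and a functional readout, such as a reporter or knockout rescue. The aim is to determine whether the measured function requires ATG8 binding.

These data usually come from pull-downs using LC3B as the sole bait, although the family has six members. A double-alanine mutant can fail that pull-down yet function through the others.

1. Prepare alanine substitutions at positions 0 and +3 alongside a separate −1 through +8 deletion, because the C-terminal flank may sustain binding. Within folded domains, skip deletion and perturb the ATG8s instead.

2. Pull down FLAG-tagged wild type and both mutants with each GFP-tagged paralog: LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. This step matters most because it exposes surviving interactions. Include GFP alone for background, and blot p62 to confirm functional baits.

3. Normalize recovery to input and captured bait, since expression varies. Require strong, reproducible loss of every wild-type interaction. The deletion boundaries have scant support, so redraw them or seek another site if binding remains.

4. Measure function with both mutants to see whether it tracks binding. Prefer the alanines when they pass, because they disturb less.

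5. Check abundance, localization and turnover, and corroborate by depleting individual paralogs, because deletions can cause unrelated damage.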